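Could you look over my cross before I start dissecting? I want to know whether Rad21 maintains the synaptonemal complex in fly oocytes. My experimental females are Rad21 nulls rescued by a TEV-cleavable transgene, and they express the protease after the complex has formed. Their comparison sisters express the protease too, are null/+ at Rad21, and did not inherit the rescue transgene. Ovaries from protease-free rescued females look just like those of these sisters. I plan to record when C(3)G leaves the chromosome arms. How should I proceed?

Most people would start by using the protease-expressing sisters as the baseline, and you can do just that.

Such sisters become misleading when they make both cleavable and wild-type Rad21. They build vulnerable subunits into their chromosomes, and cutting those can produce about half the full defect, even though one gene copy normally suffices. Yours never inherited the rescue transgene, so the protease has no Rad21 to cut in them. Here is the plan.

1. Confirm that the complex assembles normally in both groups.
2. Stage egg chambers by their size in equatorial sections.
3. In about 30 ovarioles per genotype, note the stage at which C(3)G becomes nucleoplasmic with only dots left on chromatin. Centromeric patches persist, so do not wait for them to vanish.
4. Compare the groups with a Mann-Whitney test.

Report the protease-free rescued females alongside them, since they show that the transgene works. Labs have had mixed results with animals making both forms of a protein, so if a later cross produces any, check them against uninduced flies of their own genotype.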